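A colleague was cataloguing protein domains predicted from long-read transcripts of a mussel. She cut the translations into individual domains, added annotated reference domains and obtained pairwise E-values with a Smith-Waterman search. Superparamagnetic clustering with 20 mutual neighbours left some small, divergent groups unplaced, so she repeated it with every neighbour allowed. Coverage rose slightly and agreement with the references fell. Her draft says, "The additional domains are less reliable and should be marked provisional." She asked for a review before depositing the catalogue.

In a mutual nearest-neighbour graph, increasing K adds edges to sequences that were already well clustered. This applies to excised domains as it does to whole proteins. The links probably blur family boundaries, and established members can contribute most of the extra errors while new members are mostly correct. The draft may therefore flag the wrong domains.

Support for this breakdown is narrow, so she should measure it. Using the references, she should score domains shared between runs, gained and lost:

Error change = change among shared + errors among gained − former errors among lost.

She can then extend the catalogue while protecting earlier placements.

1. Keep pairs with E at most 0.1 and convert them to distances, d = −1/log10(E).
2. Begin at K=2 with 20 spin states. Warm from near zero to complete melting in increments of 0.01, running 200 iterations from the preceding configuration each time. Join neighbours with spin correlation above 0.5, and verify that smaller increments make little difference.
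3. At whatever temperature they occur, extract clusters that melt without dividing into two or more groups of at least three.
4. Make those assignments permanent, which is what prevents the damage. Carry forward only each cluster's member with the lowest total distance to the others.
5. Cluster these representatives and all unplaced domains at K=6. Repeat the extraction and freezing there and at 20, 64 and all neighbours, scoring representatives by their first assignment.
6. For clusters containing at least four references, adopt the annotation held by at least half of them. Count true positives, false positives and false negatives. Compare coverage and (FP+FN)/(TP+FN) with fixed-K runs at every stage, and report sensitivity both including and excluding unplaced domains as misses.

She should stop when additions are too inaccurate to deposit, and inspect the earliest clusters, whose mistakes will persist.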